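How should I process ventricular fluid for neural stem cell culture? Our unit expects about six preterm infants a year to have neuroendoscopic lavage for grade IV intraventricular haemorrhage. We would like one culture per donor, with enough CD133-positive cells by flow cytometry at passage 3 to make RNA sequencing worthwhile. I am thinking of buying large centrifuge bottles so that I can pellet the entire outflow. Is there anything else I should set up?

Hold off on the bottles and talk to your surgeon. You want the first bloody cerebrospinal fluid, taken before irrigation starts, in a separate labelled 50 mL syringe. By passage 3, cultures from that fluid are roughly two thirds CD133-positive. Cultures from the much larger lavage volume are roughly a quarter positive, so using lavage sacrifices more than half your purity, and pelleting everything together would probably cost you some as well.

One workable method is to spin the syringe contents at 370 × g for 10 minutes and plate the pellet on Matrigel. Feed with DMEM/F12 containing 1% N2, 1× B27, 0.1 mM nonessential amino acids, antibiotics, 2 µg/mL heparin, 20 ng/mL EGF, 20 ng/mL FGF and 10 ng/mL LIF. Replace the medium after 24–48 hours and reseed at 12,000 cells/cm² when passaging.

The cells double about every four days and have a similar positive fraction at passage 7, so there is room to expand them. Grow each donor's sequencing culture solely from the pre-irrigation syringe.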